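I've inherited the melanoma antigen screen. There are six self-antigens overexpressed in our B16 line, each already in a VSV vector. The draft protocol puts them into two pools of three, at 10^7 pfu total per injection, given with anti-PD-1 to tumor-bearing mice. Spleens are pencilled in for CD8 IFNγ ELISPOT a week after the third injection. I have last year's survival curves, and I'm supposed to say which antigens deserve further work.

What would a blank well mean at one week? That date suits the response to VSV, but these are self-antigens, and responses to them can build for weeks while the antiviral cells contract. Each vector also gets only about 3 × 10^6 pfu in a pool. A good antigen could look just like control at day 10 and be positive at day 30. The harvest date is the main thing I need to change.

First, I'll put the deciding harvest 30 days after the third injection. I'll keep a day 10 cohort for kinetics, and reject nothing on it.

Second, the mice have to get there. B16 grows fast, so I'll use the survival curves to start treatment early enough for controls to stay within humane endpoints. I'll assign harvest dates beforehand and log every loss, since survivors tend to be the better responders.

Third, I'll keep the dose per vector equal and reserve mice to retest pooled negatives singly at 10^7 pfu, again reading late.

Fourth, both dates need anti-PD-1 alone, and irrelevant vector at the same total dose with anti-PD-1. Blockade can raise antitumor responses, while irrelevant vector can suppress them.

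Fifth, I'll plate purified CD8 cells with medium, B16, an unrelated tumor, candidate peptides and a VSV peptide. Late plates get the early density plus a lower one. Net spots per million will be (stimulated − unstimulated spots) × 10^6 / CD8 cells plated.

Finally, I'll keep whatever exceeds its same-day vector control and is specific to the encoded antigen. Anything borderline but rising gets a later sample.

I shouldn't call day 30 the peak. Support for this delay is limited to one antigen in one model, and my two cohorts will show whether it happens here. Whether any hit slows tumors needs its own experiment.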